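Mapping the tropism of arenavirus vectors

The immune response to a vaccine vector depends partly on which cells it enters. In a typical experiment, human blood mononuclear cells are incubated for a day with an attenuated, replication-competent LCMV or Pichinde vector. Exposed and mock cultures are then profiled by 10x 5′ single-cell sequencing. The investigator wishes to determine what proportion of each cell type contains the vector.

The ordinary kit is sufficient for this purpose. Since arenavirus transcripts are not polyadenylated, one might predict that oligo-dT would miss them and that special primers would be required. In practice they are captured well, by a mechanism that remains unsettled. At a multiplicity of one, about one monocyte in three can be expected to score positive, whereas lymphocytes rarely do.

Keep the supplied primer and aim for 30,000 or more reads per cell. Extend the host reference with annotated coding sequences for NP, GP, L, Z and the transgene, then align all samples. Existing libraries need only realignment. For each donor and cell type, the positive fraction is the number of cells with any vector gene detected divided by the total.

Mocks should be blank. Appreciable counts in empty droplets or lymphocytes from exposed cultures suggest ambient RNA and call for a higher threshold. Detection does not prove productive infection, nor does its absence exclude infection. Custom primers become worthwhile only when signal remains weak despite independent evidence of infected cells.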